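Leftovers from preparation can silence the measurement that follows. I've been reading about nanopore sequencing of blood cultures, where stripping out human cells ought to give more microbial data. It offers little, and the resulting extracts can quickly kill the pores, probably because contaminants come through.

Sheep nasal swabs show the pattern too. Their purified DNA can inhibit a mycoplasma PCR so badly that using a tenth as much uncovers more infections. In neither case does purification guarantee a harmless extract.

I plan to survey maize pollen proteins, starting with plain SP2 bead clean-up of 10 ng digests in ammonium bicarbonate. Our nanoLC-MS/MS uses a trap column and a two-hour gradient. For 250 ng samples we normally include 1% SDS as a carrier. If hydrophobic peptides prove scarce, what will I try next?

Adding SDS would resemble removing the human cells, an intended improvement whose residue probably spoils detection. My missing peptides would be the undetected infections. SP2 manages 5% SDS at 250 ng, but with 1% at 10 ng I'd lose around three quarters of identifications, and might blame the pollen.

I haven't enough peptide to dilute my way out. I'll use 0.01–0.1% polyethylene glycol (PEG), which is known to favour hydrophobic peptides and can more than recoup SP2's losses. My 2% stock will contain equal parts PEG 200, 400, 600, 3000, 4000 and 8000, and I'll start with 0.75 µL per 14.25 µL of digest, just before the beads.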